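Protein designers add crosslinks to small helical proteins to help them grip a target. It is tempting to judge designs by heat resistance, but a very stable one may bind poorly, possibly because its helices are wrongly arranged. Binding must be measured for each variant.

Fly geneticists trace nerve branches to follow decline in ageing flight muscles. In poorly flying mutants, the branches often persist or lengthen while their synapses lose essential proteins. In both cases, sound structure conceals a shortfall in something further that function requires.

**Exercise**

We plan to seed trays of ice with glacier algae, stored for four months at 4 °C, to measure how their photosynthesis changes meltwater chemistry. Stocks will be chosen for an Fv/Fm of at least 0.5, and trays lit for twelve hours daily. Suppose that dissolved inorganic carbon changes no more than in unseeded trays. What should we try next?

**Solution**

The stocks would have been selected on a property that falls short of the required function. Like a stable fold or a long branch, Fv/Fm can be normal without the work being done, which here is moving electrons in light. We could be overrating the inoculum, and wrongly deciding that active algae hardly affect meltwater.

Long-stored ice algae can match the ratio of active field populations, about 0.5, with no measurable electron transport. Before adding more cells, run rapid light curves on the stocks, with nine 20-second steps up to about 3,500 µmol photons m⁻² s⁻¹. If there is no response, check the instrument with a filtered blank and active algae. Reseed only from stocks with measurable transport, and credit untested ones with variable fluorescence alone.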